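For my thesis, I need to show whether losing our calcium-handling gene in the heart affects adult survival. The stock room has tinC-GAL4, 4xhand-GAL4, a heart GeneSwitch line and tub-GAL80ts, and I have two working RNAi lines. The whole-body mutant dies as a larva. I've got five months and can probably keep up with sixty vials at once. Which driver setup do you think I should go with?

I'd use plain tinC-GAL4 with both RNAi lines at 25°C. It is fairly specific to cardiomyocytes and needs no stock building, and a lethal whole-body mutant doesn't mean heart knockdown will kill larvae.

Run five genotypes: the driver with each RNAi, the driver with a background-matched control hairpin, and each RNAi crossed to the driver's background strain. Six vials of 20 per genotype and sex makes sixty. Split these between two independent cohorts started two or three weeks apart, which should finish in about four months.

Flip and score three times weekly, censor escapees, and compare curves by log-rank test. Count eclosing adults to catch developmental losses, and confirm knockdown in dissected hearts.

The alternatives suit different needs:

- Add tub-GAL80ts if few adults emerge or you need to claim an adult-specific requirement, which tinC alone can't show. Rear at 18°C and shift all genotypes to 29°C after eclosion. Start building that stock now, since it takes about six weeks.
- GeneSwitch is the quicker adult-only option and gives genetically identical controls. Start around 100 to 200 µM RU486, include vehicle and drug-fed driver controls, and check for leakiness.
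- Keep 4xhand for supporting evidence, because its expression in wing hearts, nephrocytes and other tissues makes deaths hard to attribute to the heart. It can leave blistered or torn wings that exaggerate lifespan loss, probably by trapping flies in food. If you see such damage, clip both wings from every fly in that comparison, controls included, on the day of eclosion.

A convincing result is both hairpins shifting survival the same way relative to their controls.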